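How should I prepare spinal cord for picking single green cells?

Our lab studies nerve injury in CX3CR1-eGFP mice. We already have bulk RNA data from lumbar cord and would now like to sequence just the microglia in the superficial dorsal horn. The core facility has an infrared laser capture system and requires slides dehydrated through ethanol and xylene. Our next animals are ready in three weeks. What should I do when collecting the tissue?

Load the tissue with sucrose before you freeze it, and leave out fixative. Ordinary fresh-frozen sections tend to glow weakly, which persuades people that soluble eGFP must be fixed. They then lose RNA quantity and quality. With sucrose, bright cells can still be picked after your core's solvents, and the RNA integrity number (RIN) can top 8 despite the overnight soak.

This rests on one laboratory's experience with brain, so cord needs its own pilot. Take one animal through the steps below, look for cells once the slide is fully dry, and measure RIN from what remains after capture. Fall back on fixation or quick immunolabelling only if that fails. Do not count on rescuing cords already frozen without sucrose.

On harvest day, perfuse 20 ml of phosphate-buffered saline (PBS), then 20 ml of PBS containing 20% sucrose. Leave the cord in PBS containing 30% sucrose in the fridge overnight. Next morning, freeze it in isopentane at −40 °C. Hold it at −80 °C for at least a day and at most six months.

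Set the cryostat to −25 °C and collect 8-µm sections on glass. These keep for up to two days at −80 °C.

On capture day, go straight from the freezer into 70% ethanol, then 95%, 100% and 100%, allowing a minute apiece. Follow with two five-minute xylene changes and an hour or more under vacuum. You then have three hours to work, under controlled humidity. Use 20× and a spot of about 7.5 µm, adjusting power and pulses slide by slide. Finish each session by lysing the cells and freezing the lysate.

Combine around 400 cells per sample, extract on columns, and make ultra-low-input poly(A) libraries. There are no crosslinks to reverse.

Finally, compare housekeeping-normalized markers against whole cord. Look for microglial enrichment, reduced neuronal, astrocyte and oligodendrocyte signals, and little immediate early gene expression. Your reporter also labels macrophages and monocytes, so check their markers. Validate important genes by in situ hybridization, because nearby processes get lifted too.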